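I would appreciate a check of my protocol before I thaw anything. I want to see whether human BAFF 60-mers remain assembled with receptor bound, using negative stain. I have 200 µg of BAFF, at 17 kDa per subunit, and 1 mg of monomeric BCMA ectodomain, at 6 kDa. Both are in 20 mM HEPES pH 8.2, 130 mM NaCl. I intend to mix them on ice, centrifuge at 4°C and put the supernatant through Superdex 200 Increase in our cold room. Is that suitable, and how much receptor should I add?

Yes, your protocol suits these proteins. The time to worry about a cold spin is when the 60-mer is paired with a bivalent Fc fusion such as atacicept. That mixture can precipitate nearly completely on ice, and the remedy is to recover the pellet and both dissolve and chromatograph it at room temperature. Your BCMA is monomeric, with no Fc and no second arm to reach another cage, so follow the ordinary route.

1. Use about two receptor molecules for each BAFF subunit. That comes to 200 µg × 2 × (6/17), or about 140 µg of BCMA. Set aside a few micrograms of BAFF beforehand for comparison grids.
2. Equilibrate the column in the cold room with your present buffer. Stay at pH 8.2, because acidic conditions favor dissociation of the cage into trimers.
3. Combine the proteins gently, keeping the volume below 500 µl for a 24 ml column, and let them bind on ice for an hour.
4. Centrifuge for ten minutes at about 15,000 × g and 4°C to remove dust and stray aggregates.
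5. Inject the supernatant, using a flow rate within the column's limits for cold operation. The cages should appear near the void, with unbound BCMA much later. You can hold these fractions on ice.
6. Examine the early fractions by SDS-PAGE. A Tris-Tricine gel will resolve the small receptor, and you may need a generous load to see its band.
7. Dilute to around 20 µg/ml immediately before making grids, and stain with 2% uranyl formate. Treat the reserved BAFF identically.

Judge assembly from the images, since the column cannot separate single cages from clumps. Unbound cages are roughly 220 Å across, and such a small receptor will change their outline only slightly. Well-formed, separate particles from a fraction containing both proteins would answer your question.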